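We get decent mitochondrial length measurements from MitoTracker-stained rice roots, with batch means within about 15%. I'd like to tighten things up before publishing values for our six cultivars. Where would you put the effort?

I would put the effort into sampling and replication, plus a check on the dye. Agreement within 15% is respectable for live mitochondria, though it cannot reveal a bias that every stained root shares. The main risk is mistaking a batch or root zone difference for a cultivar difference.

In order of priority:

1. Run all six cultivars in every batch. Randomise their order and aim for three or four independent batches, with six to eight roots per cultivar, so that daily variation largely cancels out.

2. Fix where you measure. Use one root type, age and cell layer, such as seminal root epidermis just before the first hairs emerge. A developmental landmark is safer than a fixed distance because cultivars grow at different rates. Choose fields in transmitted light.

3. Check the dye. MitoTracker Red can make Arabidopsis mitochondria look longer, though rice may differ. If you can get a rice mitochondrial GFP line, compare stained and mock-stained roots in the GFP channel. If staining adds length, reduce concentration and time, then retest. Without this check, publish your values as lengths of stained mitochondria, which may overestimate native length.

4. Standardise timing. Stagger the staining, keep roots in aerated medium and image within about ten minutes of mounting, since pressure and low oxygen alter shape.

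5. Lock the imaging and analysis. Use a water immersion lens of about 1.2 NA if available, 80 to 100 nm pixels and short, fast stacks without saturation. Apply one pipeline to coded files, and check it against about 50 hand-traced mitochondria per cultivar, because differences in dye uptake can shift apparent length.

6. Treat the root as the replicate. Measure 100 to 200 mitochondria per root, take the median, and analyse with batch as a block. Publish individual root values with cultivar means and confidence intervals.

Before collecting more, plot your existing results by batch. If the cultivars rise and fall together, blocking will handle most of that 15%. If roots within a batch disagree, add roots and tighten the position. If their ranking keeps changing, add batches and check seed age and germination timing.

It is also worth imaging 100 to 200 nm beads once, so you can report your resolution. The shortest mitochondria are close enough to that limit for blur to inflate their lengths.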